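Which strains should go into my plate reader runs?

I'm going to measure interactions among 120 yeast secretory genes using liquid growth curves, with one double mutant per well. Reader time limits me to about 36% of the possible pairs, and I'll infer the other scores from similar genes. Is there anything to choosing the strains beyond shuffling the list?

Plan on pairing 24 randomly chosen reference genes with every gene, which uses about your whole allowance. Shuffling pairs is a good default up to roughly 40% missing, but you'll be missing 64%. With half or more hidden, a panel can impute better in masked yeast secretory data. Experience is mixed across labs, and a benefit for fresh growth curves is unproven.

So take a similar dense map and retain only pairs touching a random fifth of its genes. Separately, retain equally many random pairs. Impute both, correlate with the hidden scores, and repeat 30 times. Build the panel if it keeps winning.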